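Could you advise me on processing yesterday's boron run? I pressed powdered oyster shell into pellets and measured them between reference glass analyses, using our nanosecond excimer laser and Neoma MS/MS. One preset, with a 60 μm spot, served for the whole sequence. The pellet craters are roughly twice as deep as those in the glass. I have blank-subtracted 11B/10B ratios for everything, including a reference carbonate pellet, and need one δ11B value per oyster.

Carbonate δ11B from this setup reads high when the sample beam is wider than the glass beam, whereas faster ablation alone does not appear to bias it. Your single preset gave both materials the same diameter, so the deeper craters call for no adjustment.

Go ahead with ordinary bracketing. Divide each pellet ratio by the mean ratio of its neighbouring glasses to get Q. Then calculate δ11B = Q × (1000 + G) − 1000, where G is the glass's accepted δ11B. Confirm your reference pellet as usual, and report each oyster's mean with its uncertainty.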